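A mouse physiologist would naturally assume that a scanner's fat reading means fat. I've been reading why that fails in germ-free mice: the contents of an enlarged gut pouch are partly counted too, and too erratically for a fixed correction. What I take from it is that a measurement includes whatever it responds to, regardless of its label.

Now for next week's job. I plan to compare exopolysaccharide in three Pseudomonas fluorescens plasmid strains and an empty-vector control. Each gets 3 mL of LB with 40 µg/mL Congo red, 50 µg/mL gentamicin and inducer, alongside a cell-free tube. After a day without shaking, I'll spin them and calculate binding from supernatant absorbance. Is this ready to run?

My label says "bound", but what I measure is "no longer dissolved". Any other way of leaving solution will be booked under the same heading. So what could be my gut contents?

The mice can't tell me that, but gentamicin is known to be able to precipitate Congo red, probably by pairing with its opposite charge. That solid would spin down with the cells, and I'd credit it to polysaccharide. I had been counting on the cell-free tube, but cells may change how much precipitates, and there would be less soluble dye to reveal differences. I could misjudge all three strains.

So the plan needs changing. The physiologist has to switch methods, whereas I need only drop an ingredient. I'll select with gentamicin overnight, resuspend the pellets in plain LB, and start at OD600 0.05. No dye tube gets gentamicin, including the cell-free one. At harvest I'll plate dispersed cultures with and without the drug, and shorten the incubation if many cells have lost their plasmids.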